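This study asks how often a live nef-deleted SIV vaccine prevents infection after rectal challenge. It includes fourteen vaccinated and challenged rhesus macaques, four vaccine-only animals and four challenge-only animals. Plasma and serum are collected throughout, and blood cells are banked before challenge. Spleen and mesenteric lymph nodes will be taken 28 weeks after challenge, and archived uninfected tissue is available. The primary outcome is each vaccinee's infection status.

PCR alone may count suppressed or cleared infections as prevented. Classification will therefore also use Nef, the protein missing from the vaccine, as a marker.

**Virology.** Serial plasma, tissue DNA and cell-associated RNA will undergo vaccine-specific and challenge-specific PCR, with viable node cells reserved first. Anti-p27 titres will be compared before and after challenge. Unchanged titres will not exclude infection.

**T cell memory.** Node cells from every animal will be tested regardless of histology. Peptides will exclude any Nef fragment the vaccine retains, since responses to it could reflect vaccination. Cells will receive 15-mers overlapping by 11 residues at 5 µg/ml for about 14 hours, with costimulation and secretion blockade, before staining for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

**Threshold.** For each cytokine combination, net response equals stimulated percentage minus medium-only percentage. The initial 0.01% cutoff will be raised if event counts are low or if vaccine-only or pre-challenge samples exceed it.

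**Histology.** A blinded reader will score fixed spleen stained with an antibody specific for wild-type Nef against uninfected, vaccine-only and challenge-only sections. Diffuse staining with few foci may represent controlled infection.

**Outcomes.** Four categories will be reported without pooling.

- Overt superinfection requires confirmed challenge-strain viraemia.
- Probable controlled or cleared infection requires reproducible Nef-specific T cells, Nef staining or trace challenge nucleic acid without such viraemia. Concordant assays strengthen the assignment.
- No evidence of infection requires valid negative results in all challenge-specific assays and no antibody boost.
- Indeterminate status applies to otherwise negative animals with missing or borderline data.

**Limits.** Supporting evidence is sparse, and sensitivity and specificity are unknown, so control results will accompany the outcomes. Traces do not establish ongoing replication, nor does their absence establish sterilising immunity. Nef results will be disregarded if the vaccine has repaired its deletion.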